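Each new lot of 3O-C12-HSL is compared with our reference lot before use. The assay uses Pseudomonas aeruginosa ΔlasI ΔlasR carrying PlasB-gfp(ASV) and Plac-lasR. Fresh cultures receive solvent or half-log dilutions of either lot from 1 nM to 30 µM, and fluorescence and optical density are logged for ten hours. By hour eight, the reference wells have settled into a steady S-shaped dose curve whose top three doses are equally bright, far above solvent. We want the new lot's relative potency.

A host lacking chromosomal lasR causes trouble when the plasmid fails to supply active receptor. Early readings of slowly degraded GFP, or doses that stop short of saturation, can also distort potency. Here the steady, complete reference curve shows that the receptor works and that the timing and range suffice. Keep the strain and analyze the plate normally.

1. Take the eight-hour readings for both lots, so that exposure times match.
2. Subtract medium blanks and divide fluorescence by optical density, because wells contain different amounts of cells.
3. Fit each lot to F = baseline + amplitude·cⁿ/(EC50ⁿ + cⁿ), where c is concentration and n describes steepness. This uses the whole series to locate the midpoint.
4. Check that slopes and plateaus agree, since a single potency ratio assumes matching shapes.
5. Report reference EC50 divided by new-lot EC50, with uncertainty from independent dilutions. A ratio below one means the new lot is weaker.
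6. Inspect the reference on every plate, because this kind of sensor performs differently from lab to lab.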